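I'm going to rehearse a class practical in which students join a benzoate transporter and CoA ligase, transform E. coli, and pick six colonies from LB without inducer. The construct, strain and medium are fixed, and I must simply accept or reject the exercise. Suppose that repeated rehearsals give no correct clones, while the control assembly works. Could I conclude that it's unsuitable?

Your exercise treats uninduced genes as silent, and a little expression can have large effects. In neuronal tracing, for instance, a supposedly silent receptor gene apparently admits tracer to the wrong cells. Here, leaked proteins acting on traces in yeast extract probably tie up CoA as benzoyl-CoA. That misleads people who blame the assembly, or who give up on a larger construct that a thioester-consuming enzyme would rescue.

You, however, are asking only whether this exact procedure delivers clones. The toxicity may well occur, but your students would meet it too, and redesign isn't an option. So yes, the conclusion would hold. Rehearse it as written, with no extra controls, and reject it if it keeps failing.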